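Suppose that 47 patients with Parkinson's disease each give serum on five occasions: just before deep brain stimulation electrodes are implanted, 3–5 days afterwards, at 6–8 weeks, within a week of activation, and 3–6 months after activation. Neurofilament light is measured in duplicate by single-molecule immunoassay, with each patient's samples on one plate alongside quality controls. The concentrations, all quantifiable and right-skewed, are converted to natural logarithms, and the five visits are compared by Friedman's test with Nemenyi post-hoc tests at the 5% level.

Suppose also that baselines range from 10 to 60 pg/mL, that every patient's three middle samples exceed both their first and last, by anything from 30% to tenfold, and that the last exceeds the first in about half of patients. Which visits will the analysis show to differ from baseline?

Friedman's test ranks each patient's five values from 1 to 5 and asks whether the average rank differs between visits. The Nemenyi procedure then compares those average ranks in pairs. Each patient serves as their own reference, so the sixfold spread in baselines does not matter, and a 30% rise can earn the same rank as a tenfold one.

Could taking logarithms change which visits come out as significant? It would have to alter the order of values within a patient, and a logarithm always preserves the order of positive numbers. Raw and logged concentrations therefore give identical ranks and identical p values.

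The ranks follow from the pattern described. In every patient, the first and last samples take ranks 1 and 2. Each is the higher in about half of patients, so both visits average about 1.5. The three middle samples share ranks 3, 4 and 5, so each of those visits must average at least 3. Even if the middle visits tie at an average of 4, Friedman's statistic is about 141 on four degrees of freedom, far above the 5% threshold of 9.49.

For five visits and 47 patients, the Nemenyi critical difference is 2.728 × √[(5 × 6)/(6 × 47)], or about 0.89 rank units. Each middle visit lies at least about 1.5 units above baseline and comfortably clears this threshold. The final visit differs from baseline by almost nothing.

The analysis will therefore show neurofilament light to be significantly above baseline at 3–5 days, at 6–8 weeks and within a week of activation, but not at 3–6 months after activation. This is the pattern expected of transient axonal injury from implantation, which subsides despite continuing stimulation.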